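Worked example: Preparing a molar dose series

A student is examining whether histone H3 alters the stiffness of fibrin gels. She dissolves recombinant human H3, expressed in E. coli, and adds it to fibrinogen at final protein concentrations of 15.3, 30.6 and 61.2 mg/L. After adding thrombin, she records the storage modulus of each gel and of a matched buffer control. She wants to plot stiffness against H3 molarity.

Converting mass to molarity requires knowing which protein the mass belongs to. This becomes a difficulty with the arginine-rich fraction of calf thymus, type VIII-S. Core histones co-purify from tissue, and that fraction appears to be mainly H4 and H2 variants, although it has traditionally been called H3.

The student's protein is recombinant H3, made in a bacterium that has no core histones to accompany it. The ordinary conversion therefore applies:

Concentration in µM = concentration in mg/L ÷ molecular mass in kDa.

With a molecular mass of 15.3 kDa, her three doses are 1.0, 2.0 and 4.0 µM. She plots the storage modulus against these values and places the buffer control at zero. She has no need to measure the proportions of histone families or to correct the doses for them.

A reproducible difference from the control can be reported as an effect of added H3 under her assay conditions. Her methods section should give the protein's source, lot and buffer, as it would for any reagent.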